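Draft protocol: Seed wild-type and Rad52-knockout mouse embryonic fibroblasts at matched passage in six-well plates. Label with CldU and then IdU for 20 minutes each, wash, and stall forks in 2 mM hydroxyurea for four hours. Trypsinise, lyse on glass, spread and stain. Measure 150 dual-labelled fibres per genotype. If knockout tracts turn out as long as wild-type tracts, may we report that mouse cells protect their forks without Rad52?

Comments: Length is being used to certify a two-stranded structure, yet one strand suffices to draw the line. Wherever a remaining copy can stand in for a missing one, the readout understates loss.

In human fibroblasts, RAD52 inhibition appears to let MRE11 resect one nascent strand at reversed forks, leaving its labelled partner to stain normally. Whether a mouse knockout behaves this way is only a suspicion, but if it does, you would mistake degradation for protection and might claim a species difference that does not exist.

S1 nuclease, familiar from gap assays, digests the leftover strand so that the tract shortens. Withhold the conclusion until you have done the following.

1. Stall each genotype with and without 50 µM mirin, and include unstalled controls. Use neutral comets to choose a time before breaks appear.
2. Permeabilise attached cells for 5–10 minutes in buffer containing 0.5% Triton X-100, then wash with PBS and pH 4.6 S1 buffer.
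3. Give paired wells 20 U/mL S1 or buffer for 30 minutes at 37°C, then wash, scrape and spread.
4. Compare identically digested genotypes. If knockout tracts shorten and mirin rescues them, distinguish degradation from gaps by non-denaturing staining for nascent IdU.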